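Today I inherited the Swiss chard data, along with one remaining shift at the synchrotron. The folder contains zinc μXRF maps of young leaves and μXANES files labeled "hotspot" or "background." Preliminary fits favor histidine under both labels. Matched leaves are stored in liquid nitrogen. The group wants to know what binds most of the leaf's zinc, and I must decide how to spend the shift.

A microbeam yields a usable spectrum only where it meets enough metal. My "background" files may therefore come from moderately enriched cells, and their resemblance to the hotspots is no evidence about dilute cells. Those could contain most of the zinc, bound to something else.

First, I will spend the shift chiefly on bulk XANES of the stored leaves, because hotspot versus bulk is the comparison that can change my answer. They must stay frozen so that zinc does not mix with vacuolar acids.

Second, I will find every existing point on the intensity histogram, allow for thickness, and rename it high, moderate or low. If none is low, spare time goes to longer counts or summed weak scans in dim regions.

Third, I will calculate w, the share of zinc in the intensity range sampled, by dividing those pixels' background-subtracted counts by the total for a representative map. If histidine's fraction there is f, then f_bulk = w × f + (1 − w) × f_rest. Knowing nothing of the rest, I can only bracket it between w × f and w × f + 1 − w.

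Fourth, I will refit everything with common standards and calibration. Zinc histidine should have an edge about 1 eV below malate and a lower, broader white line, while "malate" may also mean citrate or hydrated zinc. EXAFS gives me a check, with Zn–O/N distances near 1.96–2.03 Å for tetrahedral sites and 2.06–2.12 Å for octahedral ones.

Fifth, I will try to build the bulk spectrum from my point spectra. A match would ease my concern, and a mismatch would suggest overlooked zinc or a handling artifact. Evidence for this bias is limited and may partly reflect grinding, so I would check a mismatch with a broad beam on an intact leaf.

If the bulk run fails, I will report the locations and their loading, and state that I have not determined speciation for the leaf.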